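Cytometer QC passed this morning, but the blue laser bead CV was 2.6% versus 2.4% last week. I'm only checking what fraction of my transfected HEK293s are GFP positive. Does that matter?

No, that doesn't matter. A shift from 2.4% to 2.6% is ordinary day-to-day variation, and QC passed. GFP-positive HEK293s are typically tens to thousands of times brighter than background, so a change that small won't measurably affect your percentage.

Run them as planned. Gate on live single cells, set the GFP threshold so that about 0.1% of untransfected or mock-transfected cells fall above it, and collect around 10,000 cells per sample. Check your brightest sample first, and lower the voltage or gain if it runs off scale.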